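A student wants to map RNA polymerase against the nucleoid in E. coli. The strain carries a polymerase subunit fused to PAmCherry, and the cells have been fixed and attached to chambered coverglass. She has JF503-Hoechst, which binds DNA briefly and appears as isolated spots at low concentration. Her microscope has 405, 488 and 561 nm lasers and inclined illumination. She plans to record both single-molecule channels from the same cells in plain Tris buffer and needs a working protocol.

Keep the plain buffer, and make it 150 mM Tris at pH 8.0 with no thiol.

Buffer choice costs signal when fixed bacteria are imaged with rhodamine–Hoechst probes in PBS simply because binding already supplies the blinking. For DNA alone, 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl at pH 8.0 gives more photons with similar binding times. This strain, however, carries PAmCherry, and reducing buffers can impair photoactivatable proteins. JF503-Hoechst still works in thiol-free Tris, so the student's plan suits both channels.

1. Permeabilise the fixed cells with 0.5% Triton X-100 for 45–60 minutes so that the probe can reach the DNA.
2. Wash out the detergent and cover the cells with the Tris buffer. No oxygen scavenger is needed.
3. Record PAmCherry by photoactivated localisation microscopy (PALM), exciting at 561 nm. Keep the 405 nm activation weak enough that molecules appear separately, and continue until few new ones appear. Recording this channel first spares the limited supply of protein from bleaching during DNA imaging.
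4. Add JF503-Hoechst at 400 pM in the same buffer. Raise it towards 800 pM if events are sparse, stopping before spots overlap. The best concentration depends on fixation, permeabilisation and growth conditions.
5. Record 10,000–15,000 frames at 488 nm with highly inclined (HILO) illumination at 1–5 kW/cm². Use exposures of 20–30 ms, since binding events last about 20–50 ms.
6. Confirm that the DNA localisation rate stays steady, as expected when fresh probe continually arrives from solution. Estimate nearest-neighbour (NeNA) precision while consecutive localisations are still separate, because the estimate relies on repeated sightings of one molecule.
7. Merge consecutive localisations, correct for drift and align the two channels.

The resulting overlay shows where the polymerase lies relative to the DNA in each cell.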